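A polymerase screen is supposed to find the enzymes that make the most RNA. Usually every newcomer gets the mildly alkaline buffer developed for the familiar T7 enzyme. But some work best in mild acid, so useful enzymes get thrown away. The ranking partly measures how closely each candidate's preferences resemble those of the old standard.

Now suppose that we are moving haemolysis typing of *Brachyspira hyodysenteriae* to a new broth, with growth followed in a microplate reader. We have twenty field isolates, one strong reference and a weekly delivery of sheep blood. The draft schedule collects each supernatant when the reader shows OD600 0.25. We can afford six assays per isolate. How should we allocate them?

Before you say six replicates, notice that all six would inherit the same stopping point. Our isolates are the new enzymes, and that density is our T7 buffer. Any isolate that becomes active later will be underrated six times over, with reassuringly small error bars.

We know that in conventional cultures of this species, an isolate can look weak on agar and at 0.25, then equal the strong reference around 0.55. We don't know the mechanism. Nor can we assume that those numbers transfer, because our broth and light path are different.

So put pilot growth curves first on the schedule, and use them to choose an early and a later harvest. Then spend your six assays on three independent cultures, each sampled twice, with matched strong and weak controls. Sample later still if activity is climbing, particularly for an apparently weak isolate outside the known weak lineage. Write "weak" only when it stays clearly below the reference in the denser culture too.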